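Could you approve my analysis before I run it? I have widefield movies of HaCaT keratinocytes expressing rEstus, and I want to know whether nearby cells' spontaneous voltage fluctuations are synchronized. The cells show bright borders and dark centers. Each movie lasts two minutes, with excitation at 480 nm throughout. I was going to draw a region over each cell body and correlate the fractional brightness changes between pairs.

Draw your cell-body regions as planned, leaving out neighboring cells' membranes, since shared light would create false synchrony. Drop the first second or so while photoswitching settles, subtract background, correct slow bleaching, and correlate the ΔF/F traces.

Filled regions cause trouble when F480/F400 is converted to absolute voltage, because internal sensor can shine at 400 nm and make cells seem depolarized. You are following relative changes at 480 nm alone, so there is no 400 nm denominator to contaminate. You do not need to trace the membranes.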